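Deletion mutants are meant to tell us whether a drug acts through a given sensor. Delete the sensor for the fungicide fludioxonil, and low doses no longer trigger the fungal stress response. Yet at doses far beyond those that stop growth, the response can reappear. Nobody knows how. Test only there, and you would underrate the sensor. The general point is that a response can outlive one of its causes, provided something else can evoke it.

Keep that in mind as we draw up a timetable.

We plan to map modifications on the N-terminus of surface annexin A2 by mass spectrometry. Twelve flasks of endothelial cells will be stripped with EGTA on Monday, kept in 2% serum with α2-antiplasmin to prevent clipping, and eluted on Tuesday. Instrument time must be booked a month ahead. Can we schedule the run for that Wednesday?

This timetable assumes that removing one cause removes the effect. Plasmin stands where the sensor stood, and clipping is the response that may carry on regardless. If it does, much of our protein will reach the instrument without the very region we want to study.

The resemblance is only one of logic, and lowering a dose won't rescue us. Here we know something about the alternative. A chymotrypsin-like activity, probably supplied by serum, can make most of the roughly 33 kDa form. Plasmin cuts close by, and whichever enzyme you spare goes on cutting.

So put a pilot before the booking. Give stripped cells 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin, separately and together, with an untreated control. Blot at 24 hours using a C-terminal antibody. When the pair leaves almost everything at 36 kDa, book the instrument and treat all twelve flasks with both.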